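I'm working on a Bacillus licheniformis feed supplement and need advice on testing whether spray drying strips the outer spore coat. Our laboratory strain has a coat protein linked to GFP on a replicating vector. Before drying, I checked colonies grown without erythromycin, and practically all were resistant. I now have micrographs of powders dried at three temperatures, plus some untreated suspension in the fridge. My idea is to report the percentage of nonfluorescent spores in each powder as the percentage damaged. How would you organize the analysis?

The usual approach is to take near-complete resistance as proof that all spores started out green, but that can badly overstate the starting label and therefore the damage. A plasmid strain may contain a large dark population before treatment, even with retention over 99%. The marker can be present without the mother cell having made the fusion or the spore having acquired it. Nobody has pinned down why, so you cannot calculate the baseline from plasmid loss rates.

Start with the suspension in your fridge. Identify a few hundred spores by brightfield alone, then judge each one's fluorescence against an untagged strain. The labeled fraction is p = fluorescent spores / n, where n is the number identified, and its standard error is sqrt(p(1 − p)/n). Plate this batch as well. If the dark share exceeds the erythromycin-sensitive share, marker loss does not account for the difference.

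Score the rehydrated powders in the same way. Estimate the proportion of initially labeled spores that lost signal as 1 − (p after drying / p before drying). Treat this as provisional, since it describes only the spores your plasmid labeled.

For the definitive experiment, put a single copy of the fusion into a neutral chromosomal site, such as the amylase gene, and leave its promoter and ribosome binding site unchanged. You will give up some brightness, but should gain a much more uniform starting population, plausibly above 90% labeled. I am extrapolating from exosporium proteins in one species, so verify that with your coat protein. Split each of several independent preparations into untreated and dried portions, and apply the same calculation to each pair.

Lastly, heat can extinguish GFP without removing the protein. Call your endpoint loss of fluorescence unless an independent check, such as electron microscopy, shows that the coat has come off.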